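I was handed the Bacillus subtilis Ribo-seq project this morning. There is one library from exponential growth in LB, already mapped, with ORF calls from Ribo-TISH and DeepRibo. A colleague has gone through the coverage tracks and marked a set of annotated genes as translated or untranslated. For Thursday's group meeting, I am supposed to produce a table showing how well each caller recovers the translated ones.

My first thought is to join the tables on stop coordinate. But what would pass? Any in-frame scrap at a gene's end would, and short nested calls are mostly what Ribo-TISH produces in bacteria. I could end up crediting it with genes it barely touched.

I need lengths to agree, so I'll demand 70% overlap in both directions, using CDS coordinates:

`bedtools intersect -u -s -f 0.7 -r -a positives.bed -b caller.bed | wc -l`

Dividing by the number of positives gives my headline sensitivity. That cutoff is a convention, so the table also gets columns for 0.01 and 0.9. I expect DeepRibo to stay fairly level and Ribo-TISH to fall, but I have to see that in our library. If it falls, I'll browse the genes passing only at 0.01 to distinguish fragments from overlapping neighbors.

The stop join can stay as an extra frame check. The untranslated genes get the same rule, with the unmatched share as specificity. Calls outside both sets stay unscored, and I won't claim that any start site is confirmed.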